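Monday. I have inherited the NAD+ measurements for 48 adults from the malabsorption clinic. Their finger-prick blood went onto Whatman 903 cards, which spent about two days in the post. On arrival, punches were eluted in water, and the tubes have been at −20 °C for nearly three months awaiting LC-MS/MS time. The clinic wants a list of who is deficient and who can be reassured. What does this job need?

My first instinct is that storage only destroys NAD+, so anyone above the cutoff must be fine. That fits the cards, which may have lost around 40% in the post. But in frozen water eluates NAD+ can climb to two or three times its starting level, probably because surviving enzymes make it from related metabolites.

The reading is roughly true concentration × card retention × uncorrected recovery × eluate fold change. If someone had 13 µM, with 60% reaching the tube and a 2.5-fold rise, I would report nearly 20 µM. I cannot reassure anyone from these tubes. Solvent added now won't reverse the change, and it varies too much to divide out.

I will request new spots on guanidinium-coated cards, refrigerate them and extract promptly in water with labelled internal standard. Anything not run immediately gets two volumes of acetonitrile before freezing.

Little is known about deficient patients, so I will include low-NAD+ donors when testing card and extract storage separately, requiring 100 × stored/initial to lie within 85–115%. Near the cutoff, I will also compare with paired, immediately extracted blood.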